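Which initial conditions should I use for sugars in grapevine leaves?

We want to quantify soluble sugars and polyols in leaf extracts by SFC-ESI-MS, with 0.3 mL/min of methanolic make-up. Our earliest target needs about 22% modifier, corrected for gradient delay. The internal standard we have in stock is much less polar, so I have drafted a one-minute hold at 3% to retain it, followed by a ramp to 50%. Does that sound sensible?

Drop the hold and try starting at 18%, just under the level your earliest target needs.

Your draft would elute the standard while the flow is mostly CO2, when electrospray can pulse even with make-up solvent. Its peak may then arrive on time in every run but with a different area. For independent errors, relative standard deviations combine as RSD(ratio) ≈ √(RSD(sugar)² + RSD(standard)²). A standard three times as noisy as the sugar therefore roughly triples the scatter in your result.

Treat 18% as a setting to verify, because the evidence is limited and some columns and interfaces may be unaffected. Make about six injections of one spiked leaf extract under each programme, and compare the precision of the standard's area, the sugar areas and their ratios. Check that the earliest sugars still separate.

Your rather nonpolar standard may well land in the solvent front at 18%. If so, or if dividing by it worsens precision, switch to something that elutes with the targets, such as carbon-13-labelled glucose.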